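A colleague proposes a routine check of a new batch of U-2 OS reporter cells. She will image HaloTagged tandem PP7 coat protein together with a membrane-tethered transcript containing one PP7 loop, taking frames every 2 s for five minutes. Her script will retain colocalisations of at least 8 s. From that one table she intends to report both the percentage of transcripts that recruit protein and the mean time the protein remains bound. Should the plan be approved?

The recruitment half is sound, but the mean binding time would be badly inflated. Visits in this system are roughly exponential and average about 3.6 s, despite the protein's tight binding. Her filter keeps only the longest 11% or so, and cannot return a mean below 8 s.

She should keep these movies for counting transcripts with at least one qualifying event, and add a no-loop control that ought to score near zero. About half positive is normal for one loop.

Binding time needs another acquisition, with about 1 nM JFX-646 ligand and 100 ms exposures, fast enough that a pilot shows several frames per typical visit. She should segment the traces and analyse on-times without the 8 s filter. She also needs to verify that the RNA persists, vary laser power about eightfold, and include a roughly tenfold weaker loop. Dwell that is insensitive to power and shorter on that loop is an approximate residence time. Dwell that falls with power calls for dimmer light and is a lower bound.

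Approve the plan once these additions are made.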